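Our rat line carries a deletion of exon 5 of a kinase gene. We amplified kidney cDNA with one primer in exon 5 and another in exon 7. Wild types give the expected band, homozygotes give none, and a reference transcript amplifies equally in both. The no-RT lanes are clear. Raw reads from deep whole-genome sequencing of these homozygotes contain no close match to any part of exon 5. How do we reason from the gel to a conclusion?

Read the blank lanes as usual, and report that the intact transcript is undetectable in knockout kidney.

This follows from how a product arises. Amplification needs a template with both primer sites, so the available template is the sum of the gene's own cDNA and any other cDNA carrying those sites. The second contribution matters when a spliced mRNA has been reinserted into the genome as a retrocopy and is transcribed. Such a copy survives the knockout and can give a full-sized band in a true null.

However, any copy able to bind your primer would contain exon 5 sequence. The homozygotes' raw reads contain none, which also covers copies missing from the reference assembly. That contribution is therefore zero, and deletion of the parental exon predicts the blank lanes you saw. The wild-type band shows that the primers work, and the reference transcript shows that the knockout cDNA is usable. Diagnostic digestion and cloning are unnecessary.

To learn whether an exon-skipped message persists, run the customary reaction with primers outside the deletion.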